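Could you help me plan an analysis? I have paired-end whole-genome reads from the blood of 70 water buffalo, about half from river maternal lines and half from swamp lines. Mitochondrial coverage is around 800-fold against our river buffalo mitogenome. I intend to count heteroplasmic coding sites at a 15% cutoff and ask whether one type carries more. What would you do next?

Your swamp animals are being measured against a different deep lineage. That alone can raise their apparent heteroplasmy substantially, despite your coverage, your cutoff or stringent mapping quality.

Confirm each buffalo's lineage with a coding-region tree, keeping the high scorers. Select complete river and swamp references near their respective roots, and align all animals to each separately under the same settings. If both types score higher on the opposite reference, that indicates bias. Then count, filter and compare using only the own-lineage alignments. Surviving calls could still be nuclear copies or contamination.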